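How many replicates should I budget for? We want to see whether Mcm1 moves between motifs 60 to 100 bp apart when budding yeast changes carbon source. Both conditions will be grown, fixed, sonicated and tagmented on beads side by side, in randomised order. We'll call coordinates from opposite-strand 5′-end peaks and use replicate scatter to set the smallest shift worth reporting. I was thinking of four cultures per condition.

Batch effects would be most people's first thought, but processing the conditions together in random order takes care of them.

The harder issue is that your replicates all share a step that rewrites the fragment ends from which position is calculated. Repetition averages out chance variation, but a distortion common to every sample survives, and agreement can make it look like precision.

Tn5 is that step. It has favourite sequences, and probably keeps pieces without the crosslink attached during washing. Your four cultures could agree on a misplaced summit, while broad, overlapping signals conceal a real move between motifs. You'd have too optimistic a threshold and might conclude that Mcm1 stays put.

Settle the library method before the number. In yeast, on-bead tagmentation favours longer inserts and scatters both strands' ends to both sides of a site, so resolution is worse than with ligation. There's no general figure for the extra error that you could put into a power calculation. Run a pilot with uniformly short sonication, then elution, crosslink reversal, purification, end repair, A-tailing and adapter ligation. Check that the background-subtracted share of ends on the expected side of isolated motifs is near 1. Set your tolerance from summit-to-motif distances as well as replicate agreement, and size the main experiment from those ligated libraries, listing any motif pairs inside that tolerance as unresolved.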